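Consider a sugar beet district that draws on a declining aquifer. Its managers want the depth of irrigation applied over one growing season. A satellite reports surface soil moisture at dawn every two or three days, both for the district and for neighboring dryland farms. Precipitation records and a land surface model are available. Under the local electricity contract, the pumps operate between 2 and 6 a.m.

Irrigation can be retrieved by running many simulations, called particles, with different amounts and weighting them by their agreement with the observations. The crucial choice is when the particles receive their water.

A constant rate is convenient, but it can leave modeled soil drier than equal water delivered in pulses, probably through greater evaporation. The mean itself shifts, an effect that a linear reservoir calculation cannot show. Because 0.01 cm³/cm³ can alter retrieved irrigation by 20% or more, treating morning watering as continuous can inflate the season by about half.

1. Simulate equal totals under each plausible schedule and compare mean moisture at overpass times. Vary the total to find S = Δmoisture/Δirrigation. The expected error is roughly (moisture under the actual schedule − moisture under the assumed schedule)/S.
2. Irrigate the particles on the actual days and hours, here 2 to 6 a.m. Where timing is uncertain, repeat the retrieval for each plausible schedule and report the spread.
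3. Check model–satellite offsets over the dryland farms. Avoid rescaling observations to an unirrigated model's climatology, which erases the irrigation signal.
4. Draw about 100 amounts per window. A prior reaching far higher above the truth than below it biases results upward, especially in rainy periods.
5. Begin with windows of 16–24 days, since initial moisture tends to dominate below about 10.
6. Compute weights exp(−Σ(observed − simulated)²/(2σ²)) over each window, with σ the observation error standard deviation. Normalize them, subtract observed precipitation from the weighted mean water input, and resample states for the following window.
7. Retrieve synthetic truths under matched and mismatched schedules, and use them to settle the window length. Inspect seasonal bias, because excellent weekly correlation can accompany badly inflated totals.

These magnitudes rest on narrow evidence, and results elsewhere are mixed. Use steps 1 and 7 to check them for each new model, soil, climate or irrigation system.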